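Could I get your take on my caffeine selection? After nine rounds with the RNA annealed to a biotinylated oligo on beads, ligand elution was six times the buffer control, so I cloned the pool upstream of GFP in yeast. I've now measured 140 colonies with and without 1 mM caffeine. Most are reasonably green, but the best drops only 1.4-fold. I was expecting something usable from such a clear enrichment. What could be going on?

Most likely your selection worked and you haven't screened deeply enough. Sixfold elution shows that caffeine releases RNA from the oligo, whereas repression needs a bound structure stable enough to obstruct a scanning ribosome. Few binders manage that, so 140 colonies can easily miss them. Nine rounds may also have left you measuring the same few sequences repeatedly.

Sequence 20 to 30 colonies first. If they're diverse, screen more of this pool, and if a few families dominate, go back to rounds five to seven. Either way, aim for at least 100,000 transformants with a constitutive red reference. Sort bright cells without caffeine, then the dimmest few percent with it, and repeat two or three times before testing clones. Without a sorter, alternate URA3 selection without caffeine and 5-FOA with it.

The next possibility is that binding fails under cellular conditions, especially if you selected at 5 mM magnesium or more. Repeat the elution at 30 °C with 150 mM potassium and 1 mM magnesium, using 10, 100 and 1,000 µM caffeine. If the response disappears or needs the top dose, do two or three more rounds in that buffer with decreasing caffeine.

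Context could also be responsible, since the reporter's flanking sequence can refold an aptamer. Test a few clones in the elution assay with those flanks attached, and add an unstructured spacer if they lose activity. Check for upstream AUGs too, although your green colonies suggest these aren't the main trouble. Uptake is a lesser worry, because caffeine enters yeast readily.

Before trusting the 1.4-fold clone, retransform it and measure triplicates from 0 to 2 mM beside an aptamer-free reporter, since caffeine inhibits TORC1 and can shift GFP by itself. If the effect holds, it's a reasonable starting point. Mutagenize it at about 3 to 5% per position, vary the closing stem, and put that library through the same sorts.

If all this still gives only weak switches, consider reselecting from the starting library on a column, provided you can couple a caffeine derivative without masking its binding groups. Capture washes away aptamers that bury the docking sequence in their own fold, and these can include strong regulators. The payoff is uncertain and hits may be rare, so sort the late column pools even if they look inactive overall.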